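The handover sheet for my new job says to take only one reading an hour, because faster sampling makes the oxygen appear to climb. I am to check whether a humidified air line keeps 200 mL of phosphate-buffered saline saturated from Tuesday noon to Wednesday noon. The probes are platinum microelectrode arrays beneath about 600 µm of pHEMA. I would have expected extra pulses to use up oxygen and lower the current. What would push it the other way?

The straight answer is that the cause is unsettled. Reactive intermediates from oxygen reduction may alter the pHEMA. Alternatively, repeated pulses may activate the platinum, which then reverts during long rests.

The behaviour itself is clear enough to plan around. With a pulse every 2 minutes in air-saturated buffer, these probes give about two thirds more signal after a day. My depletion argument predicts the wrong direction, and I would end up crediting the air line with oxygen it never supplied.

I don't have to choose between the explanations, because long rests help under both. Going hourly leaves about a twentieth of the drift in buffer, and my question needs nothing faster.

I'll put the probes into saline on Monday morning so that they get a full day's soak. Each measurement will be 20 seconds at −0.5 V against Ag/AgCl, with the last 5 seconds averaged. I'll compare readings in freshly air-saturated saline before and afterwards to get the net sensor change, and program one pulse on the hour from Tuesday noon through Wednesday noon.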